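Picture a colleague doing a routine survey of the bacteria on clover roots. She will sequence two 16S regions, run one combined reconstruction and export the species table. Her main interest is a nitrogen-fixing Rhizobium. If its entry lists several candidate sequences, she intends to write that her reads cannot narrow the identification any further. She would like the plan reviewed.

That sentence could blame the reads for ambiguity introduced by combining them. In a two-region mock community, joint reconstruction improves resolution on average but leaves a substantial minority of species less well resolved than their better region does. Whether natural root communities behave likewise is untested, so she should expect an average gain without assuming that Rhizobium shares it.

The plan needs two additional computer runs, one per region, using the original reads, references and filters. In all three outputs, she should merge groups by species, remove species under 0.1% and renormalize. She should then gather the target's candidates across all its groups and compute exp(−Σ p ln p), where p is each candidate's share of that species. Lower values mean fewer effective candidates, though not necessarily the right ones.

The joint list stands unless a single region scores lower, in which case both lists stay until independent evidence, such as Sanger sequencing of an isolate, decides. She should keep her joint species table and replace the proposed sentence with the three Rhizobium ambiguities.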